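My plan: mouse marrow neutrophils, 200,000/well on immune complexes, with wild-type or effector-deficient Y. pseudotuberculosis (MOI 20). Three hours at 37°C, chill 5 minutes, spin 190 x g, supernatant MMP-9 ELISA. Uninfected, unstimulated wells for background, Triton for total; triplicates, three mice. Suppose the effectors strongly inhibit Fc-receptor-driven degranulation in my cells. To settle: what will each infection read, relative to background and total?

Neutrophils store MMP-9 ready-made, mainly in gelatinase granules, which are readily released when immune complexes cross-link Fc receptors. Chilling slows further secretion and the spin removes cells, so the ELISA measures what accumulated outside them over three hours. Unstimulated wells give spontaneous release, and Triton gives approximately the whole store. Wild-type Yersinia injects its effectors soon after contact, and at MOI 20 most neutrophils should encounter bacteria. The effector-deficient strain leaves Fc signalling intact and adds bacterial stimulation of its own.

Could ruptured cells spill enough MMP-9 to pass for secretion? To hide strong inhibition, a substantial fraction would have to lyse specifically in the wild-type wells. Marrow neutrophils generally remain mostly intact for three hours, even with this sort of infection, and cells entering apoptosis initially keep their membranes sealed. A five-minute chill and 190 x g are gentle, and the small amount of handling damage is shared by the background wells. Leakage might lift the readings a little, but it is unlikely to change their order.

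The effector-deficient infection should therefore read well above background, at a substantial fraction of the Triton total but below it, since even strongly stimulated cells keep some granules. It should be similar to or somewhat above what immune complexes alone would give.

The wild-type infection should read much lower, toward background and far below total. It may remain somewhat above background because some granules will be released before the effectors take hold.

For each mouse, I will average the triplicates and calculate percent release as 100 × (sample − background) / (total − background), then compare strains within mice, with n = 3. The expected order is Triton total > effector-deficient > wild-type ≥ background, with a large gap between the two infections.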